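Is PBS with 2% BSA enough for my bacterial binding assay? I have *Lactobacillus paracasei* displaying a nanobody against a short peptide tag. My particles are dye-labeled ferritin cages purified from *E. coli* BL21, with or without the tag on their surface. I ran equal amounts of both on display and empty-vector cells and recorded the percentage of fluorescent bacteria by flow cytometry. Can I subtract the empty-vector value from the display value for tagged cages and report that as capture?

Yes, both your buffer and your calculation suit these particles.

BSA can fall short when lactobacilli meet enveloped particles from mammalian cells. Those carry producer-cell glycoproteins that probably bind bacterial lectins, so even particles without the target may stick strongly and inflate the apparent background. A competing mannoside helps in that setting. Your ferritin comes from BL21, so it has no envelope and is not glycosylated. There are no such glycoproteins to compete with, and you have no reason to add sugar.

Set the positive gate using bacteria without cages, and apply it consistently. For tagged cages, subtract the empty-vector percentage from the display percentage within each experiment. Report that difference across independent cultures, alongside all four raw values. Untagged cages should bind weakly and about equally to both strains, which confirms that the difference depends on the tag.

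Check that the two cage preparations carry similar amounts of dye, and stain separately for nanobody display, since only displaying cells can contribute specific capture.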